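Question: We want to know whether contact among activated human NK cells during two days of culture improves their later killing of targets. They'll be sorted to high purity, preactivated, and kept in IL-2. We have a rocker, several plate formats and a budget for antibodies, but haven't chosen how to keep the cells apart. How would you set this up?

Best answer: Stray T cells are the usual worry, but your sort deals with them. The harder issue is that any way of separating cells may also change how stimulated they remain, and that carries into any later test of function. If you choose the rocker and activation fades, weaker killing would look like a specific benefit of contact.

There is reason to suspect this. Gentle agitation can lower CD25 and ICAM-1 on activated human CD4+ T cells despite added IL-2, possibly by breaking up clusters. Reports are mixed even for T cells, so you'll have to check NK cells yourself.

Split each donor's preactivated cells into identical plates at equal volume and density: static, rocked, and static with LFA-1 blockade. Measure CD25 and ICAM-1 intensity at the split and at 48 hours, plus clustering and viability. Use the blocked wells for the marker comparison only, since leftover antibody can itself impair killing. If the rocked cells have dimmed, report reduced killing as a combined result of motion, contact and activation.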